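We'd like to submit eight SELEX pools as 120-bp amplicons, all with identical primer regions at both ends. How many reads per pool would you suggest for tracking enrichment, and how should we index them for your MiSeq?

I'd aim for about one million reads per pool, enough to follow sequences down to roughly 0.01% abundance. All eight will fit on one MiSeq v2 300-cycle run, with paired 150-base reads and adapter trimming. If you need rare sequences from early rounds, a v3 150-cycle single-read run gives more depth.

Amplify each pool with primers carrying Illumina overhangs, then add unique dual indexes in a second PCR. Keep each PCR to about 6 to 8 cycles to limit bias and heteroduplexes.

Your identical primer regions make the first cycles low in diversity, so put staggered spacers of 0 to 7 bases between overhang and primer, and request 10 to 15% PhiX. Without spacers, allow about 25%. Remove primer dimers, quantify by qPCR and pool equimolar amounts.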